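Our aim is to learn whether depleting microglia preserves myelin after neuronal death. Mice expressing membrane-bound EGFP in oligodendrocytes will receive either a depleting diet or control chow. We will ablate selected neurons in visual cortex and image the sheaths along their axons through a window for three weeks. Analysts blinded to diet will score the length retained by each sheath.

Both diet groups will be imaged by two-photon excitation at every time point. An abandoned sheath may consist of bright remnants with barely visible membrane between them, and confocal scoring would probably count some of that membrane as removed. We will therefore fix acquisition settings using pilot sheaths without axons and include dim connections in every trace. Retention will equal 100 × connected and isolated membrane length / pre-ablation length. The confocal error has not been quantified, so a subset of degenerating and healthy sheaths will receive paired scans in both modes during one visit.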